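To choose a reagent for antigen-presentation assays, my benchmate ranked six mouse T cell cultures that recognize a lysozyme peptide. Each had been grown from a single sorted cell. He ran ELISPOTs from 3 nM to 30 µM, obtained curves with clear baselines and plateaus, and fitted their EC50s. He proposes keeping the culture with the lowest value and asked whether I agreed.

A hasty review would wrongly reject his ranking for overlooking rare, highly sensitive cells. That problem arises in polyclonal lines, where the majority sets the EC50 and a minority of clones adds a low-dose tail. Such lines call for dilution to about 10 pM and comparison of the last positive doses. His cultures each descend from one cell, so there is no second clone to hide. With both ends of every curve covered, EC50 is the right measure. He should keep the culture he chose, provided his replicates agree.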